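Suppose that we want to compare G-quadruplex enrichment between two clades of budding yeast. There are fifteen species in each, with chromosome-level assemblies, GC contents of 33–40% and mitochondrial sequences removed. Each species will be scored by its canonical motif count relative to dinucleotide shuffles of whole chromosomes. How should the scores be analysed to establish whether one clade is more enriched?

Before choosing a test, notice that the groups may differ in another quantity that feeds the score. Any comparison will then credit that quantity's effect to the property under study. Brain imagers meet this when they relate MRI signal to the spread of nerve fibre directions: regions with more spread tend to have less myelin, and the fitted slope contains both effects.

Here the accompanying quantity is regional variation in guanine. Chance motifs accumulate sharply in G-rich stretches, which chromosome-wide shuffling dissolves. The clade with more such stretches would seem to favour quadruplexes.

In low-GC bacteria, preserving composition at the kilobase scale often abolishes apparent enrichment. Whether it does so in these yeasts must be checked. Generate about 1,000 randomizations per species, preserving dinucleotides within 1-kb windows that stay in order. Compute log2((observed + 0.5)/(null mean + 0.5)) under each null. A clade difference due to patches should shrink under the local one, so use the local scores for the final comparison, allowing for relatedness among species.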